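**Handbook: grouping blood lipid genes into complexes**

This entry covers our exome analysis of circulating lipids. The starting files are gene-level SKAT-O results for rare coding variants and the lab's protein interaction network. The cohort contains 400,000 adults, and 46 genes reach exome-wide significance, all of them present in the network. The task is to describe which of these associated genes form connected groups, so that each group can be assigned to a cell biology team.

Use the significant genes as the HotNet2 input in the ordinary way. Input selection needs special handling when a few hundred subjects yield only a handful of hits. Many causal genes then sit just short of significance, and the remedy is to accept a false discovery rate below 0.5, with a minimum of 20 genes. Here a very large cohort has already supplied 46 significant genes, and those are the genes to be grouped, so no relaxation is needed.

1. Match the 46 gene identifiers to the network's naming scheme. A mismatched symbol can silently remove a gene from the analysis.

2. Give each of the 46 a heat of −log p, and give all other genes zero. HotNet2 mostly selects connected genes from those supplied, so this keeps the groups focused on established associations. If a p-value was rounded to zero, recover its logarithm from the testing software, because heat must be finite.

3. Leave the list at that length. It is long enough to run, and rounding it up to 100 would mix weaker candidates into groups meant to contain established genes.

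4. Run HotNet2 and save the subnetworks and their significance at all four values of the edge threshold, δ. No accepted rule identifies the best value, so record which groupings hold across them.

5. Review the variants and carrier counts behind each member. A significant subnetwork does not vouch for every gene within it.

6. Tabulate significant genes that join no group. HotNet2 overlooks isolated genes, and their associations remain valid whether or not the network records partners for them.

7. Hand the teams both the groups and the table of isolated genes, together with the network version. The groupings depend on which interactions were catalogued, so that record is needed to reproduce them.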